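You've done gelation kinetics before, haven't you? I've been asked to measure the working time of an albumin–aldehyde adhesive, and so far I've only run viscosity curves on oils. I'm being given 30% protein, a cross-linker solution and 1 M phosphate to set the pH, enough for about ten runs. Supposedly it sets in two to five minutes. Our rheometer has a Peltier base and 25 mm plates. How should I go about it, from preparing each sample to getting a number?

Use a small-strain oscillatory time sweep, since the steady shear you used for oils would tear the forming gel. Start with the 25 mm plates, a 0.5 mm gap, 1% strain and 1 Hz, recording every few seconds. Zero the gap at the intended use temperature, and turn off pre-shear and equilibration delays.

The gap holds about 250 µL, so prepare 300 µL per run. Mix the phosphate into the protein first, to 50 to 100 mM final unless specified, and check the pH, which strongly affects the rate. Add the cross-linker last, wearing gloves and eye protection with good ventilation, and start a stopwatch. Mix for ten seconds without frothing, load, lower the plate and start, noting the delay. A ring of light oil prevents drying.

Take the gel time as the point where the storage modulus G′ overtakes the loss modulus G″, including that delay. Working time is shorter, so also report when complex viscosity passes a stated limit, ideally matched to when a bench sample stops spreading.

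Spend one sample on that bench test, two on practice and three or four on replicates, reporting mean and standard deviation. If it gels before recording starts, time it by tube inversion, or run cooler and report that temperature.

Use disposable plates if available, or clean up while it's still soft, because it can glue them together.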